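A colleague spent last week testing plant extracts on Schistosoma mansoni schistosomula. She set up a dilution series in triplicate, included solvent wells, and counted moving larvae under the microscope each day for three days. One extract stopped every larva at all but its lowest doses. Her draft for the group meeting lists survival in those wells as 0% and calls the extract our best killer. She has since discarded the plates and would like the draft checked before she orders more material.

The counts show that the extract inhibits motility, but they cannot support the survival column. A paralysed parasite can keep intact membranes and working enzymes. Juvenile liver flukes can lie completely still yet remain alive for days, even at about a thousand times a compound's motility IC50. The evidence for that is limited and gives no correction factor for schistosomes, but it shows why neither total stillness nor activity at low doses establishes killing.

She should report the number moving, replace 0% with "not determined", and withdraw the word "killer". Another round of movement counts would leave the question open, so the next run needs a viability stain. The following fluke procedure is a starting point that she must validate for schistosomula.

1. Read movement through 72 hours, comparing each reading with solvent wells of the same age.
2. Straight after the last reading, wash those same larvae three times in phosphate-buffered saline at 37°C.
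3. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Leave for 20 minutes in the dark at 37°C, then image both channels.
4. Count larvae that are only green as viable and those that are only red as dead. List unclear ones separately.
5. Confirm that solvent controls are green and heat-killed controls are red. If either fails, adjust the staining before interpreting treated wells.
6. Calculate viability as 100 × viable larvae / larvae examined, and give counts and replicates for each dose separately from motility.

Any still, green larvae should be described as immobilised but viable at 72 hours. Whether they can recover requires a separate washout with continued culture. The extract may be worth pursuing even if it only paralyses, but she can claim killing only where the stain confirms it.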